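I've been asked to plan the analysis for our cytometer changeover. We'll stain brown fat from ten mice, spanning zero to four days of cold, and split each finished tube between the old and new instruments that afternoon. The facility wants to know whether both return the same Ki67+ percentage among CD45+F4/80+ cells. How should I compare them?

Variation between mice needn't worry me, since each sample serves as its own control.

I do notice a lone identity marker in a changing tissue, which can lump different populations under one name, much as a Listeria typing PCR gives several serotypes the same bands. Here it very likely does. Cold expands F4/80+ monocyte-derived dendritic cells, and dendritic cells probably provide most of the cycling, so higher Ki67 wouldn't establish macrophage division.

But that only misleads someone who is asking which cells divide. I'm asking whether two machines agree, and both receive the same mixture. I'll keep the F4/80 gate, plot each pair's difference against its mean, and compare the bias and limits of agreement with a tolerance set beforehand.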